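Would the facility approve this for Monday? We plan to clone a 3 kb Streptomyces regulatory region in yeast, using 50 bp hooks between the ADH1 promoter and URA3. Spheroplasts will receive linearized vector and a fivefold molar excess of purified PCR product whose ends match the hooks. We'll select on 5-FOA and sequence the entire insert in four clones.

Polymerase errors are the obvious concern, but your full sequencing will catch them.

We did notice that the cassette restricts your homology to very little. An inefficient joining step can leave nothing to select when the right partner is scarce. In capturing clusters from genomic digests, such hooks can fail altogether, probably through poor recombination. There we would flank the whole cassette with 1 kb arms and linearize between promoter and URA3, which preserves counter-selection.

Your partner, however, is pure, in excess, and has matching sequence at its very ends. That is ordinary yeast gap repair, for which 30–50 bp overlaps work routinely, so longer arms would only add construction. Go ahead on Monday with the hooks as designed, select for the backbone marker on 1 mg/ml 5-FOA, and sequence your four clones.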